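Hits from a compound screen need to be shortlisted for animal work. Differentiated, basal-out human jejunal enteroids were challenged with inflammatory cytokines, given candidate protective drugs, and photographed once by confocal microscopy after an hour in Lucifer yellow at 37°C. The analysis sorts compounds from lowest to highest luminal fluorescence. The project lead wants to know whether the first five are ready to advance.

**Likely problem:** The ranking may be inverted. These cultures can secrete Lucifer yellow into sealed lumens, probably via apical BCRP. A drug that restores junctions may raise fluorescence, while one that worsens injury or blocks the pump may look like a hit.

**Check:** See whether unchallenged lumens rise above bath intensity. Experience differs among labs, and direct evidence is sparse.

**Remedy:** If they do, retest the compounds, including the bright rejects. Preload using 100 µM dye for roughly 30 minutes at 37°C. Monitor some 40 enteroids per condition for 90 minutes in medium with calcium, normalizing each lumen-to-bath ratio to its first post-loading reading. Finish with 30 minutes of EDTA exceeding the divalent cations, which should release the dye. Set the retention cutoff from untreated and EDTA wells, and advance drugs that increase the share of enteroids showing uptake, retention and release.

**If doubt remains:** Remove external dye and track background-subtracted signal to uncover slow leaks. Compare loading with and without the BCRP inhibitor Ko143. Assess compounds that prevent loading by 4-kDa dextran exclusion, which can overlook small defects.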